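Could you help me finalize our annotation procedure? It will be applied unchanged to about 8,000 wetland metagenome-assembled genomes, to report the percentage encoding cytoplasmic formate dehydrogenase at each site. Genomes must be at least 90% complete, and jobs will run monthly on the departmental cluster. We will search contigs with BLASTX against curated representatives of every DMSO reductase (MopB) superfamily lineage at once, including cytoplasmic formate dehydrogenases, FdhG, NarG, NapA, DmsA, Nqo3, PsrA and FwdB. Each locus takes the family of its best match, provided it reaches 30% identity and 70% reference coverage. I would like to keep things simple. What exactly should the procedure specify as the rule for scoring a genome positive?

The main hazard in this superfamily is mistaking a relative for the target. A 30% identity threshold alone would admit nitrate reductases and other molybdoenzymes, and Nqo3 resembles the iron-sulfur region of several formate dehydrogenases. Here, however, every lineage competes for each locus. The panel includes Nqo3, which is not a molybdoenzyme at all. It is a complex I subunit that retains the fold and iron-sulfur domains of NAD-dependent formate dehydrogenases without their cofactor. Can overall similarity be trusted to detect that loss? The missing metal ligand contributes almost nothing to the score, the shared region can be long enough to satisfy coverage, and curated representatives may not span the Nqo3 diversity of 8,000 genomes. Sites rich in complex I carriers could then appear rich in formate dehydrogenase.

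The scale of the leakage is indicated only by a small body of experimental evidence: it can be substantial even when Nqo3 competes for every locus. No figure can be predicted for these wetlands, but one alignment column would expose it.

Score a genome positive only when a locus passes the proposed best-match and threshold rules for cytoplasmic formate dehydrogenase and also aligns with cysteine or selenocysteine at the Mo/W-ligating position. Test every candidate, reading UGA there as selenocysteine. List loci whose position cannot be resolved separately, since counting them risks inflating prevalence.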